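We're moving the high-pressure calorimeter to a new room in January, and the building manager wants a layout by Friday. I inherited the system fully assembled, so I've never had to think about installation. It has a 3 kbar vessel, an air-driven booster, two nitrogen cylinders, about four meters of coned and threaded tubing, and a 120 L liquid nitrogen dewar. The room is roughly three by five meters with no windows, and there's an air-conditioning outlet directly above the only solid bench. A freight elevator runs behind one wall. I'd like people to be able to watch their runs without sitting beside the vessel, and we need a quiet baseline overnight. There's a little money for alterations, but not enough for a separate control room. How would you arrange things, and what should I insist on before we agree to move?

I'd put the shielded vessel at the far end, away from the elevator wall, with the controls by the door, and let people watch from elsewhere by webcam and remote desktop. Ventilation is the deciding issue, because your dewar holds about 80 cubic meters of gas, twice the room's volume.

Before agreeing, get these in writing:

- Require an oxygen depletion assessment, continuous extraction and an oxygen monitor alarming inside and outside at 19.5%. Air conditioning may only recirculate.
- Have your pressure safety engineer specify shielding for the vessel, booster and tubing, with reliefs piped outdoors and shutoff and vent controls outside the shield.
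- Include cylinder restraints, dry drive air, a clear exit, and a leak test and inspection after reassembly.

Keep the booster near the vessel but off the bench, and have the tubing supported without forcing it to fit. Spend what remains on redirecting the air outlet, then on a ventilated draft enclosure, since temperature swings usually hurt baselines most. If the bench adjoins the elevator wall, move it or add isolation pads.

Before Friday, log bench temperature overnight, check vibration with the elevator running, and ask whether ventilation drops at night. Record a blank before dismantling for comparison, and photograph every connection. If adequate extraction isn't possible, ask for another room.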